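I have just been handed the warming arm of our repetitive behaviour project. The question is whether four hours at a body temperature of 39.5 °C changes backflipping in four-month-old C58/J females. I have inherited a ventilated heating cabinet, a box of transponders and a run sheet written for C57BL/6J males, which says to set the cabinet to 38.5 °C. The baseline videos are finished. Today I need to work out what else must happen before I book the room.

The number on the sheet describes the air, and what I need is a temperature in the mouse. The difference between them depends on strain. C57BL/6J sits about one degree above the cabinet at target, while C58/J sits about six above it. Following the sheet would probably push my animals past 40 °C, and I cannot calculate how far, because the difference may change with the setting. Their cooler resting temperature is no protection.

My main decision, then, is to start at 33.5 °C and work upward only if necessary. Even that value rests on one laboratory's subcutaneous readings in ten-week-old males, so I must check it in older females.

First I will agree the adjustments and stopping points with our vet. I will implant the transponders, allow at least three days, and warm just two or three mice. I will scan every five minutes until the readings flatten, then at least every twenty. A flat trace below target earns an increase of 0.5–1 °C, but a rising trace means I wait. If my warmest mouse gets close to 40 °C, I lower the setting. If any touches 40.5 °C or looks distressed, she comes out to be cooled. I will trust a setting only when each animal holds 39–40 °C across the session, since an average could hide one hot mouse.

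For every run I need humidity around 30% and 0.5 ml saline injections at the start, at two hours and at four hours. Unheated controls get the same injections. To avoid rebound hypothermia, I will bring the cabinet through 32 °C, 28 °C, 23 °C and room temperature, allowing twenty minutes at each. That adds eighty minutes to my booking. Scoring must then wait for baseline temperatures and for the brief spell of grooming to pass.

Finally, I will write the accepted setting on a new sheet, with the strain, sex, age, cabinet and humidity beside it.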